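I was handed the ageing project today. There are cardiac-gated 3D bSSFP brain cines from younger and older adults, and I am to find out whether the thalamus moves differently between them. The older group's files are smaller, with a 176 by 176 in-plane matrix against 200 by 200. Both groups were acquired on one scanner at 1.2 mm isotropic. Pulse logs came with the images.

The smaller matrix makes me pause. I will be using phase-based optical flow, which can exaggerate displacement once voxels exceed about 1.8 mm, possibly because brightness changes in mixed tissue and fluid get interpreted as movement. But both groups were acquired at 1.2 mm, so these matrices just reflect different fields of view. Coarse voxels are not involved, and I can run the ordinary analysis on everything.

I will start by padding the images to a common matrix, since matrix size determines the filters. Padding in image space keeps my 1.2 mm spacing, whereas padding k-space would change it.

Next, each frame goes through a complex steerable pyramid with six orientations, giving responses R with amplitude A and phase φ. I will string five copies of the cardiac cycle together to sharpen the temporal filter and keep the first four heart rate harmonics of the phase changes Δφ.

For the spatial gradient I need ∇φ = Im(conj(R)∇R)/A². I will demodulate R before differentiating numerically and put the carrier term back analytically.

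Then I solve for the u that minimizes Σ W·A²(∇φ·u − Δφ)², summing over orientations, the two finest levels and a Gaussian window W. My starting σ is 6 mm, or five voxels. Multiplying u by 1.2 gives millimetres.

To tune this, I will amplify each level and temporal band separately, keep those with coherent motion, and widen σ until the field settles. Those settings then stay frozen for both groups.

Anything moving over 1.5 voxels, such as the basilar artery, gets masked because the linear approximation breaks there. I will also read the pulse logs and watch the raw movies for global flicker, as either heart rate or flicker could shift amplitudes. Absolute values need checking against DENSE or time-integrated phase-contrast velocities.

After that, I can compare apparent thalamic displacement directly between the age groups.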